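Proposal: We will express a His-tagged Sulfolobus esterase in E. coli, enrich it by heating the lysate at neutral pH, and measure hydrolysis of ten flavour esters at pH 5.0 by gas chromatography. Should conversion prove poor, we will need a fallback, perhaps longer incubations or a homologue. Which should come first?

Review: Both fallbacks assume that protein recovered under one condition remains available under another. Where that assumption fails, aggregation imitates low activity.

Here the transfer to pH 5.0 could deplete the dissolved esterase, and you might abandon a useful enzyme. This is only a suspicion, drawn from scant evidence on an archaeal geranylgeranyl reductase. For reasons not established, it largely precipitates at pH 5.5 after neutral heat enrichment, but not after affinity purification.

Make your first fallback a solubility test. Incubate the preparation at the assay's pH, concentration and temperature for the full time, spin it, and examine both fractions on a gel. If the esterase is in the pellet, purify unheated lysate on nickel resin, elute at pH 7.4, and acidify only at reaction setup. Repeat the test, with a known substrate, before changing enzymes.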